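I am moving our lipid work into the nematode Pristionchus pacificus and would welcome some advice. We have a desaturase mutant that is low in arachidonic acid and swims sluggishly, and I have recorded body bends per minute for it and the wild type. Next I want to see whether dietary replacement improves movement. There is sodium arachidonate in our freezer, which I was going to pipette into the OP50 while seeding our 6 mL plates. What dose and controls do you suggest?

Use methyl arachidonate as your main supplement. Your salt becomes the same species as free arachidonic acid in buffer, and in C. elegans the free acid can be ineffective when added at seeding even though the methyl ester rescues. If your animals stayed sluggish on the salt, you would not know whether the lipid mattered.

Make up the ester at 100 mM in ethanol, or 31.9 mg/mL, and keep it frozen under argon or nitrogen. Just before seeding, add 3 µL to the OP50 for each plate. This gives 50 µM relative to your 6 mL of agar. Raise mutants and wild type on these plates and on matching ethanol controls, then count bends at the same stage. Recovery may be incomplete, and you should try doses on either side.

I am extrapolating across species and phenotypes, and my doubt about the salt is an inference, so include it at equal concentration. Measure uptake in washed animals before believing a negative. Your salt is also still suitable for the established method of casting it into agar with detergent and growing the lawn there.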